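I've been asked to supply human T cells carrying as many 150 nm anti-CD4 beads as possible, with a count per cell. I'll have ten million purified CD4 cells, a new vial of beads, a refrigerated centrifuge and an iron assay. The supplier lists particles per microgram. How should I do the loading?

I'm tempted to add plenty and wait, but that relies on one batch staying useful as it is drawn down. Where particles differ in reactivity, the quickest leave first, and the remainder can be abundant yet nearly useless.

My beads might vary like that in their exposed antibody. Whatever the true cause, I could hand over half-loaded cells and call them saturated.

A first plateau can fall that far short with about 95% of beads still in suspension, so I'll keep exchanging old beads for new. Each million cells will get 100,000 beads per cell in 100 µL of cold PBS with BSA, for 30 minutes at 4°C. Then I'll spin at 300 × g for 10 minutes, discard the supernatant and dose again. I'll assay washed aliquots after one to five rounds, including antigen-negative cells for background, and supply cells from the round where the count stops rising, probably the third.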